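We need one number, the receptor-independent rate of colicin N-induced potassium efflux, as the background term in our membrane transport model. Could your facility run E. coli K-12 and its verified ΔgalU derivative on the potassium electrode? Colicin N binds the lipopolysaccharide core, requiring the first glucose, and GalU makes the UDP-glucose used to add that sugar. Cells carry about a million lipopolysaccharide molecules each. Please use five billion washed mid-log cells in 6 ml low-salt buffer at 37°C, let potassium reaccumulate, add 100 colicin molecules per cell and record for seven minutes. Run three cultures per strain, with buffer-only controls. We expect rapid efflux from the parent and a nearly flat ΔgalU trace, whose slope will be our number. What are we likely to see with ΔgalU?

The proposed slope is a receptor-independent rate only if ΔgalU cells have effectively no receptor and otherwise handle potassium normally.

A truncated core can make the envelope leakier, and loss of UDP-glucose also affects trehalose and periplasmic glucan synthesis. However, the reaccumulation step will show whether the cells can take up potassium, and buffer-only traces allow spontaneous leakage to be subtracted. Altered lipopolysaccharide may also lower OmpF, which colicin N needs for entry, so the mutant could understate the background.

The more serious issue is that deleting galU removes a supply of sugar donor while leaving the glucose transferase, WaaG, intact. Any other source of UDP-glucose can still produce receptor, and K-12 retains GalF, a GalU relative whose weak activity could provide a trickle. Verifying the deletion does not establish that the core lacks glucose.

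Very little would be needed. With a million lipopolysaccharide molecules per cell, 1% glucosylation leaves 10,000 receptors, a hundred for every colicin added. Even 0.01% matches the dose. The suspension is dense, with nearly a billion cells per millilitre, which favours capture, and a single open colicin channel can drain much of a cell's potassium within the recording period. Efflux therefore need not fall in proportion to receptor number. A residue too small to notice on a gel could give a substantial signal, although its actual size here is unmeasured.

The likely ΔgalU result is thus clear colicin-dependent efflux, perhaps delayed or slower than the parent's but possibly approaching it, rather than a nearly flat trace. That slope should not enter the model as receptor-independent background. I recommend running the same protocol with a verified ΔwaaG strain, which cannot attach the first glucose whatever the donor supply, and using its buffer-subtracted slope, after checking that its OmpF level is comparable to the parent's.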